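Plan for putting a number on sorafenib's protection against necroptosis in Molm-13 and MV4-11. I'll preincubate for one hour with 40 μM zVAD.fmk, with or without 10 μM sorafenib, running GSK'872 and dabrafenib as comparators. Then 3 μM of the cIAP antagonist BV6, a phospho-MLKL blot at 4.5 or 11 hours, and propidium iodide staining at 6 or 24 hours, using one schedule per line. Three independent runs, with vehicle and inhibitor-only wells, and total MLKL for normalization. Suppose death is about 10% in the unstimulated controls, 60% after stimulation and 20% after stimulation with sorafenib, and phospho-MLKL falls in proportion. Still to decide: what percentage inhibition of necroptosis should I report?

Report about 80% inhibition of necroptosis at 10 μM sorafenib. Stimulation adds 50 percentage points of death above the 10% background, and only 10 points remain with sorafenib, so inhibition is (60 − 20)/(60 − 10) = 80%. Using the raw values would give 67%, which wrongly counts background death as necroptosis.

Could sorafenib simply be stopping BV6 from depleting the cIAPs? That is unlikely. BV6 binds them directly and triggers their autoubiquitination and degradation within minutes to about an hour, with no need for a kinase that sorafenib inhibits. Sorafenib's activity against RIPK1 and RIPK3, downstream of that step, readily explains the protection, and the proportional fall in phospho-MLKL fits a block at or above MLKL phosphorylation. The inhibitor-only wells cover drug toxicity, and with these controls near 10%, the same baseline applies.

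Calculate inhibition within each run, then give the mean and SD of the three runs separately for Molm-13 and MV4-11, stating each time point. Treat GSK'872 and dabrafenib the same way, and show phospho-MLKL normalized to total MLKL alongside.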